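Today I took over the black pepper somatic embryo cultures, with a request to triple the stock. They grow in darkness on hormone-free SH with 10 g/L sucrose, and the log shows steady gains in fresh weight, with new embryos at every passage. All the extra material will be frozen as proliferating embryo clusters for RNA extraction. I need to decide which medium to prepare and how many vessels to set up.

Is there any reason to change the sugar? Sucrose causes trouble in pepper when embryos are being converted into plants for soil. At 3%, it lets them go on proliferating and yields weak taproots, so many plantlets die during hardening. For that job I would use 3% glucose and check survival after potting.

These clusters are going into the freezer while still proliferating. None needs a taproot, and continued budding is exactly what I want. Glucose at 3% would suppress it, so the existing recipe is the right one.

I will prepare hormone-free SH with 10 g/L sucrose, adjust it to pH 5.8, and autoclave it at 121°C for 15 minutes. Then I will divide healthy clusters at the usual inoculum weight and return them to the dark on their normal schedule. The number of vessels is the required harvest weight divided by the logged harvest per vessel, with a few spares for contamination. I will weigh the tissue at each passage as before and freeze it once there is enough.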